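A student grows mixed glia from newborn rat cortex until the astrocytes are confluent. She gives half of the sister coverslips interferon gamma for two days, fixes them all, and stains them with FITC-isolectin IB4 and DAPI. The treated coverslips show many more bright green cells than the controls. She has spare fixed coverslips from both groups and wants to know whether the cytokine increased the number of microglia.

**1. Do more green cells mean more microglia?**

They may not. In these cultures, IB4 can light up round, activated microglia while ramified ones blend into the astrocyte background. Controls would then be undercounted most, and a change of shape could pass for proliferation. A lower threshold would admit the background too.

**2. How should she count?**

She should stain the spares for Iba1 or CD11b, which label both shapes, alongside IB4 and DAPI. In at least ten random fields per culture, chosen without viewing the lectin, she should count every nucleus inside an antibody-positive cell body. That count divided by area gives total density. The share of those cells that are round and IB4-bright is reported separately.

**3. How can she tell whether her first count missed cells?**

She can score double-stained controls by lectin alone, reveal the antibody, and calculate the proportion detected for each shape. This is worth doing because the evidence for missed cells is only qualitative. A no-lectin control cannot expose cells that failed to stain.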